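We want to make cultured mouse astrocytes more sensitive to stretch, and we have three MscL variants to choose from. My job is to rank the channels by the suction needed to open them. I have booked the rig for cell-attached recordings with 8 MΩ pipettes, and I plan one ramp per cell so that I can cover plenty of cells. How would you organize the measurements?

Repeat the suction on every patch, starting with about ten cycles, until you have several large, clean currents that shut abruptly on release. Rank the variants on these full responses alone, identifying them blind and averaging their thresholds per cell.

A single ramp often catches only small, flickering partial responses, probably because the cytoskeleton resists stretch. These can nearly double a sensitive variant's apparent threshold and hide your best candidate. Never pool the classes or substitute one for the other. This advice rests on limited neuronal work, so confirm your ranking in excised astrocyte patches.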